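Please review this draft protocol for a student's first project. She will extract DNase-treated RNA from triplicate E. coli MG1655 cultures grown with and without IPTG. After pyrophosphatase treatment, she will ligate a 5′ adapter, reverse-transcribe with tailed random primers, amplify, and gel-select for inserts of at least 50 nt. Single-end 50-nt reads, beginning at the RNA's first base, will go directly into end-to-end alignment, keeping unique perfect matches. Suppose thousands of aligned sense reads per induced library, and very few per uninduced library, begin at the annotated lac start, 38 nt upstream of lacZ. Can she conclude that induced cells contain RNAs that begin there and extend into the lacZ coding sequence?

I first need to see what a single read actually covers. Adapter ligation methods are built to locate 5′ ends and usually say little about what lies downstream. Here, though, the leader is only 38 nt, so a 50-nt read beginning at the annotated start contains the whole leader and 12 nt of lacZ coding sequence. With perfect end-to-end matching, those last bases cannot have been clipped or ignored.

Could a shorter RNA produce such a read? Gel selection is imperfect, so some abortive or broken transcripts may get through, but their reads would run into adapter and fail alignment. The random primer is a subtler issue, because the last bases of an insert come from the oligonucleotide. For a hexamer on the shortest acceptable insert, that still leaves 44 bases copied from RNA, which is already past the start codon. A longer random stretch would have to anneal to the RNA and match the genome perfectly, and chance matches overhanging a leader-only RNA are no credible source of thousands of reads.

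Next I consider whether the reads could come from somewhere else. MG1655 has one native lac operon, and the auxiliary operators resemble only part of the leader, so they cannot give a perfect 50-nt match. Residual DNA is a poor explanation after DNase treatment and RNA adapter ligation, and would not give an IPTG-dependent pileup at one base. PCR and ligation bias can distort counts, but would not create this sequence repeatedly in independent induced cultures.

Without a library lacking pyrophosphatase, she cannot distinguish newly initiated triphosphate ends from processed monophosphate ends. Her claim, however, is only that RNAs begin at that position, which holds either way. Nor does she claim that they span all of lacZ.

I see no appreciable risk to the conclusion as worded. She can run the protocol as planned and, given that result, conclude that induced cells contain RNAs beginning at the lac start and extending into the lacZ coding sequence.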